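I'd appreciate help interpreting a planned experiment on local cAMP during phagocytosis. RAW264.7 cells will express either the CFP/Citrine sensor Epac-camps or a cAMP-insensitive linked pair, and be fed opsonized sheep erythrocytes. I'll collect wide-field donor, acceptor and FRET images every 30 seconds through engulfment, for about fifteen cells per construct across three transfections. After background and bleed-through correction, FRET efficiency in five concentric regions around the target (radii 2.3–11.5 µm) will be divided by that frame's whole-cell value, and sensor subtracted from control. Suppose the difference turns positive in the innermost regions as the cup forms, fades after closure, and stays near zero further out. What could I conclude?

Because cAMP lowers Epac-camps FRET, a positive control-minus-sensor difference indicates higher cAMP near the forming phagosome than in the cell overall.

Unequal bleaching of CFP and Citrine can shift apparent FRET, but to mimic this it would have to be local, specific to the sensor, and reverse at closure. Wide-field illumination exposes the whole cell, the probes mix by diffusion between frames, and dividing by each frame's whole-cell value removes the shared drift. The control also carries the same fluorophores, and bleaching accumulates, whereas your signal fades.

The reading therefore holds. If consistent across transfections, the pattern shows a transient, local cAMP rise during cup formation that subsides after closure.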